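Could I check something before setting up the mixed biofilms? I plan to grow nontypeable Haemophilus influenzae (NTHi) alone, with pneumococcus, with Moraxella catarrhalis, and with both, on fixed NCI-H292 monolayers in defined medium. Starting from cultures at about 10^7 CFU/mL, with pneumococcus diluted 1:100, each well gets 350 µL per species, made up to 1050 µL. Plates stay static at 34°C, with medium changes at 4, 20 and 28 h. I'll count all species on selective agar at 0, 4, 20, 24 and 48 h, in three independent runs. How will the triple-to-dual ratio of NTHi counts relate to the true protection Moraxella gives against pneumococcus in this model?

The ratio should be a fair measure of protection in this model, taking the dual to be NTHi plus pneumococcus at the same time point. A value reproducibly above one means that NTHi survives better when Moraxella is there.

The 1:100 dilution made me wonder whether a head start could pass for protection. You are seeding about 3.5 × 10^4 pneumococci against 3.5 × 10^6 of each other species. But to inflate the ratio, that advantage would have to be greater in the triple wells, and it isn't. Both conditions get the same NTHi and pneumococcal inocula in the same final volume, with the same medium changes. Whatever NTHi gains from starting ahead, it also gains in the dual wells. Besides, a hundredfold gap is only about seven doublings, which growing pneumococci could cover well within the first day, and your counts will show whether they did.

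Your other two conditions complete the interpretation. NTHi alone shows how much harm pneumococcus does, and NTHi with Moraxella shows any benefit that occurs without pneumococcus. Dividing the triple-to-dual ratio by the Moraxella-pair-to-alone ratio isolates the protective part. I'd calculate this on log counts within each run, expecting the clearest separation at the later times, and report a lower bound if NTHi in the dual wells falls below detection.

I would set the plates up as planned.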